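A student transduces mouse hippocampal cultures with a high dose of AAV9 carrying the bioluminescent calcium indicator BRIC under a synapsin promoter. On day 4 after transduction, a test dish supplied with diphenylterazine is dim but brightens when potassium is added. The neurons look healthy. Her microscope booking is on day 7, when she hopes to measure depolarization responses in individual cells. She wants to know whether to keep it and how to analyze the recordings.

Question 1. When can extra days of expression spoil this kind of recording?

Answer. They can do so when cells overexpress Orange CaMBI 110. That sensor forms fluorescent puncta, leaving affected cells nearly dark in bioluminescence and unresponsive. At high AAV doses, day 5 can already be too late. Cross-linking through its two copies of a dimeric fluorescent protein is a plausible but unproven explanation.

Question 2. Should the student move her booking forward?

Answer. No. She is using BRIC, which carries a single monomeric fluorescent protein and is not known to form these puncta. The CaMBI schedule does not apply to it. Her neurons are healthy and responsive, so letting expression build until day 7 is reasonable.

Question 3. How should she quantify the responses?

Answer. She should record a baseline, add potassium to about 30 mM and subtract background to obtain L(t). Because substrate consumption lowers the signal, she fits unstimulated frames from each short recording to B(t) = (B₀ − P)exp(−kt) + P, where P is the plateau, and reports L(t)/B(t) − 1.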